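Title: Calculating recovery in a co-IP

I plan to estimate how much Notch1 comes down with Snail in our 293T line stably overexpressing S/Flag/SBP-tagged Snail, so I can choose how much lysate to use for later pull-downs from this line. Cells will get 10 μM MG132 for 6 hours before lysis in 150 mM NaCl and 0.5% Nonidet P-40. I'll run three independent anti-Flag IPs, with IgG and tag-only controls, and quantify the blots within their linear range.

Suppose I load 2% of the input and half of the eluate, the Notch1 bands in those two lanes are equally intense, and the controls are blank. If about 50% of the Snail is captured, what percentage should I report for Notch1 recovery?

Within the linear range, equal bands on the same blot contain equal amounts of protein, so you scale each by the fraction loaded. Half your eluate holds as much Notch1 as 2% of the input, so the whole eluate holds 4%.

**Report 4% Notch1 recovery**, giving the mean and spread of your three IPs, and list the 50% Snail capture separately. Dividing by that efficiency gives roughly 8%, an extrapolation to complete Snail capture.

Tagged, overexpressed Snail might bind Notch1 differently from endogenous Snail, but you are planning pull-downs from this same line, so 4% is the relevant yield. Under the same conditions, start with lysate containing about 25 times the Notch1 you need.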